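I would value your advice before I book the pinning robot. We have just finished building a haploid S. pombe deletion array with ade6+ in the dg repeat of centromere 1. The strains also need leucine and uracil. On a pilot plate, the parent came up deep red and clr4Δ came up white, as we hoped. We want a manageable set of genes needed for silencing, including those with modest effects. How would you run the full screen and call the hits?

The usual approach is to collect white colonies as strong hits and pink ones as partial hits, and its flaw lies in the pinks. They make a long list containing few recognised silencing genes. Expect strains with intermediate growth on adenine-free medium to be about four times richer in such genes, while the two readouts do similarly for strong defects. I would therefore call your hits on growth.

1. Pour PMG with leucine and uracil but no adenine. Prepare a second set with full adenine to identify unhealthy strains, and plates with 10 mg/L adenine for supporting colour notes.
2. Pin four replicates of each strain alongside the parent, clr4Δ and sir2Δ. Your pilot lacked that last, mild control.
3. Allow about five days at 32°C, reading the plates when sir2Δ is visibly larger than the parent.
4. Call strong growth 1, intermediate growth 2, growth slightly above the parent 3 and parental growth 4.
5. Take all of classes 1 and 2. This is the decisive step, so keep a good grower that stays red, and do not top up the list with attractive pinks.
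6. Work out the share of established silencing genes in every growth and colour class. Go further down if they are still turning up, and make sure mild ones have made the list. Do this even if time is short, because the advice has only narrow, semi-quantitative support.
7. Check by PCR that the gene is really deleted in each hit and each expected hit you missed.
8. Run RT-qPCR on native centromeric repeats, looking for a rise of twofold or more. Cross negatives to a ura4+ reporter at the same site to distinguish adenine artefacts from general reporter effects.

Some colour-only candidates may be real, and faint phenotypes such as those of SHREC mutants can slip through. You will learn nothing here about essential genes or tighter silencing.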